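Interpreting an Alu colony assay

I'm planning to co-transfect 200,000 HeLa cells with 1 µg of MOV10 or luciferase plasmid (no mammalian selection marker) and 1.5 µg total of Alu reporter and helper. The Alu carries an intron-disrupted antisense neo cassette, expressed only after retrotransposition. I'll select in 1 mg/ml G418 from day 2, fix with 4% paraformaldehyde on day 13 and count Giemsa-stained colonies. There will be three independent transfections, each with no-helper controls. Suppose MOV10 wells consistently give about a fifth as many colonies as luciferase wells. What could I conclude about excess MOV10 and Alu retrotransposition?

A transfected HeLa cell begins making MOV10, Alu RNA and the helper's L1 protein within hours. To found a colony, it must reverse-transcribe and integrate a spliced Alu copy, express neo before G418 kills it, and keep dividing until day 13.

Excess MOV10 could make that cell sick, reducing colonies without affecting retrotransposition. To explain the result alone, however, it would have to eliminate about four fifths of potential founders. The cell experiences only a pulse of overexpression, because nothing selects for the MOV10 plasmid and division dilutes it. A brief slowdown would mostly give smaller colonies that still count, and luciferase cells experience the same DNA load and handling.

MOV10, an RNA helicase, might also reduce neo expression when selection starts. Yet the integrated cassette makes an ordinary mRNA from its own promoter and persists as MOV10 fades, so a fivefold loss by this route is unlikely. Co-transfecting an ordinary neo plasmid with MOV10 or luciferase would measure both effects together.

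Provided the no-helper wells are essentially empty, the reasonable conclusion is that excess MOV10 inhibits helper-driven Alu retrotransposition in HeLa cells, by roughly fivefold in this assay. The count does not identify the affected step, so MOV10 could be acting on Alu RNA, on the L1 machinery that Alu depends on, or on both. Whether endogenous MOV10 does the same is a separate question requiring depletion.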